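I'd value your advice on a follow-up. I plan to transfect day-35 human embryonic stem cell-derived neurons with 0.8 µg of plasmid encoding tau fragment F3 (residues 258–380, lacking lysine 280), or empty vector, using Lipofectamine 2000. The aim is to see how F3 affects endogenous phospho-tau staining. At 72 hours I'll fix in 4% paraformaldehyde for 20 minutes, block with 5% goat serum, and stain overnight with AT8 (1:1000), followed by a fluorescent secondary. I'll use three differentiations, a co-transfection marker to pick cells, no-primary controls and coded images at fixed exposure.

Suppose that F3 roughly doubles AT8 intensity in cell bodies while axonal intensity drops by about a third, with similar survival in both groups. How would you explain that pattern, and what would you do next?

AT8 recognises tau phosphorylated around serine 202 and threonine 205. F3 spans residues 258–380, so it lacks that epitope. Could the brighter staining just be the extra tau you've expressed? No, because however much fragment accumulates, AT8 is reporting the neurons' own tau.

A general rise in endogenous tau wouldn't readily explain it either, since the axons get dimmer while the cell bodies brighten. With similar survival, selective cell loss is also unlikely. I'd read this as F3 shifting endogenous phospho-tau from axons towards cell bodies, most likely through missorting. The aggregation-prone fragment could be trapping tau there or impairing its transport.

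Next I'd co-stain with an N-terminal total-tau antibody that cannot see F3, using MAP2 to distinguish dendrites from axons. If total tau moves in step with AT8, redistribution explains the pattern. If the somatic AT8-to-total ratio also rises, that pool is more heavily phosphorylated too. Adding 24- and 48-hour samples would help show which change comes first.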